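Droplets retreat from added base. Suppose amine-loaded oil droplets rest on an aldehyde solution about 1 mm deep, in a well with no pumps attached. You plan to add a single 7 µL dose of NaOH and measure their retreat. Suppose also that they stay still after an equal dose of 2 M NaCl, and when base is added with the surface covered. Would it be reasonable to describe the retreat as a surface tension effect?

Compare the open and covered wells first, because that is your strongest evidence. Motion that requires a free surface is most likely Marangoni flow, in which the surface is pulled towards higher tension. Stillness after the salt dose also argues against a simple push from adding dense liquid.

Movement away from base is misleading when acid and base are pumped continuously from opposite sides. Under those feeds, an amine-aldehyde emulsion can form paired vortices without making its surfactant. Your well gets one dose and has no feeds, so that background circulation does not arise.

Carry on with the ordinary measurement. Let the droplets settle, add the base gently at a marked point, and film with a scale in view. Plot distance from that point against time and take the initial slope as the retreat speed. Repeat in fresh wells at equal depth. Your question concerns the kind of force, so you need not identify which compound changes the tension. Report the speed as a base-triggered, probably Marangoni, response.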